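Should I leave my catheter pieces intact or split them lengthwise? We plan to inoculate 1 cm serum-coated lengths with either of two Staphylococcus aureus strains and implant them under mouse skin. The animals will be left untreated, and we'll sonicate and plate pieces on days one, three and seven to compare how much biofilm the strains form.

Best answer: Enclosed targets do cause trouble when something has to reach them from outside. Heavily wrapped vessels in fixed rat brain can go unstained, possibly because their wrapping keeps antibody away.

The catheter version arises in antibiotic tests. Tissue and immune cells block the flowless lumen and probably keep drug from the bacteria, so treatment looks weak. That is the reason for splitting pieces and placing them lumen down.

But your mice receive no drug, so there is no treatment effect to hide. Intact tubes grow biofilm well, and sonication recovers the bacteria inside them. Leave yours whole, keep the length and inoculum the same for both strains, and compare log counts at each time, averaging the pieces within each mouse.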